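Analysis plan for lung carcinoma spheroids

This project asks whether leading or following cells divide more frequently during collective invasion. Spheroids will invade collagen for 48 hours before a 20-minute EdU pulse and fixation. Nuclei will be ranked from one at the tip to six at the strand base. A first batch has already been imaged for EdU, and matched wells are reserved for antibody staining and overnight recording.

Our endpoint will be the phospho-histone H3-positive fraction at each rank. EdU alone could reverse the answer, because cells that replicate at the rear may reach the lead during G2 and divide there. To detect this, we will calculate G2/S per rank, dividing the number of cells with cytoplasmic cyclin B1 but no phospho-histone H3 by the number with EdU. Higher values toward the tip will suggest drift, which two-color FUCCI can conceal by combining both phases. Because support for this behavior is inconsistent across laboratories, we will check it by recording G2 movement and divisions per cell-hour.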